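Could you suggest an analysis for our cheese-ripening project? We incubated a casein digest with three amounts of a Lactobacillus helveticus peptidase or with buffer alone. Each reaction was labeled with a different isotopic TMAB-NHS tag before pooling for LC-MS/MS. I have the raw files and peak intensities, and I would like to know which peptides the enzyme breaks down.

Peptides containing Tyr, His or Cys can differ between TMAB channels without any cleavage. Reagent impurities can iodinate Tyr and His and cyanylate Cys, and each tag is prepared separately.

Search your files for monoiodination (+125.897 Da), diiodination (+251.793 Da) and cyanylation (+24.995 Da). Then exclude every peptide containing these residues before calculating enzyme-to-buffer ratios. Remove the unmodified forms too, because those are the peaks being depleted. Report these peptides as untested.

Not every batch is necessarily affected, but restore them only if identical untreated aliquots, labeled with each tag, show equal channels and negligible side products.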